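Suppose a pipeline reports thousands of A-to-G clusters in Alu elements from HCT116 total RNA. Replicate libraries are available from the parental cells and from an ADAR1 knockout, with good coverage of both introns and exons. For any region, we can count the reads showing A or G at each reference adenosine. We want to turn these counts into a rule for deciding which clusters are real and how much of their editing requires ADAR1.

Begin with the sources of a G. Inosine reads as G, but genomic variants, misalignment and sequencing errors also supply it. For a region, define E = G/(A+G) over reference adenosines, and let b be the background, assumed equal across related lines. Let r be the editing that ADAR2 sustains alone, and d the editing lost with ADAR1. Approximately,

E(parental) = b + r + d

E(single) = b + r.

Treating the ADAR1 knockout as background assumes r = 0. Yet ADAR2 acts broadly on nuclear transcripts, especially their introns, and r can approach half of r + d even outside neural cells. These two measurements cannot separate r from b. We must also sequence an ADAR1/ADAR2 double knockout, for which

E(double) = b.

The fraction of the signal that is editing follows:

(r + d)/(b + r + d) = 1 − E(double)/E(parental).

Accept a cluster at 0.85 or above, call it false near zero, and leave intermediate values ambiguous. The single knockout does not appear in this test. It enters only the ADAR1-dependent share:

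d/(r + d) = [E(parental) − E(single)]/[E(parental) − E(double)].

Evaluate this separately for introns and untranslated regions. Because the enzymes can compete for substrates, r need not equal ADAR2's contribution in parental cells.

The equations require identical regions throughout. Define them in pooled parental replicates, merging like mismatches within 100 nucleotides and starting with a five-site minimum, which leaves isolated sites for separate study. Include T-to-C if strand is ignored, and exclude regions poorly covered in any genotype. Tune the filters until identically processed C-to-T and G-to-A clusters are only a few percent of the total.

Laboratories disagree on how large r is, so measure it yourself. Since acceptance forces E(double) to be small, also call clusters independently in each knockout. The excess over control transitions reflects r in the single knockout and should vanish in the double.

Without the third genotype, unexplained persistent calls remain unresolved, and precision can only be bounded.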